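Why would a membrane protein be found floating free? In isolated leaf cells, one destined for membranes within the chloroplast can remain in its fluid after a night of darkness. Light lets it finish the trip, probably by building a proton gradient. Synthesis and delivery, you see, can fail separately.

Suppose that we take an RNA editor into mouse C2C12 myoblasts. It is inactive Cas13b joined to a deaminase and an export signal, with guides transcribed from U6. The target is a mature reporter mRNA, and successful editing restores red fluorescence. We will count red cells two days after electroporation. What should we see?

Again we are counting on a journey that nobody has checked, and whatever is left behind cannot contribute. For the stranded protein, read guide RNA, and for chloroplast fluid, read nucleus. That is where U6 guides mostly stay in human cells, even with exported Cas13. I therefore suspect fewer red myoblasts than this editor could produce.

Here we change how the traveller is made, instead of its surroundings. Put the guide behind a U1 promoter, starting on adenosine, with no Sm site or stem-loop 4. Follow it with U1's own downstream region and 3′ box. In human lines this gives capped, exported guides and around threefold more reporter editing. For mouse cells that is only a prediction, so test matched spacers in both cassettes, each with a non-targeting control.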